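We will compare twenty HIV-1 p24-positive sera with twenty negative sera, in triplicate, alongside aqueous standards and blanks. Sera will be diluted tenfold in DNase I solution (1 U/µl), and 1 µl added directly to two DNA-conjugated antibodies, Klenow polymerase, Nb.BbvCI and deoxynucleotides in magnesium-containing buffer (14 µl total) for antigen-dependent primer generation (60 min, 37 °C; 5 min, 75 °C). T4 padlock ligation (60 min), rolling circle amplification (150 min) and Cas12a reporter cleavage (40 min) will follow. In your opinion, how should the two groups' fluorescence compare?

I would expect p24 to bring the two antibody-linked oligonucleotides together, generating primers that lead to rolling circle product and Cas12a fluorescence. That requires the oligonucleotides to survive the first hour.

I first wonder about serum nucleases and inhibitors, but the serum ends up diluted 140-fold. It might shift recovery relative to aqueous standards, but is unlikely to erase the difference between groups.

The diluent worries me much more. Each microlitre brings about 0.9 U of DNase I, and I see no inactivation before it meets the probes. It then gets magnesium, a little serum calcium and an hour at 37 °C. One unit conventionally digests about a microgram of DNA in ten minutes, whereas I would roughly expect nanograms of probe. Even a hundredfold loss of activity from suboptimal buffer, serum actin or single-stranded substrate would leave enough to do serious damage to the probes and new primers. The 75 °C step may protect the padlock and reporter, but by then there will be little primer left.

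I therefore expect both groups to fluoresce near background, with no useful separation. Standards prepared without DNase could still give a good curve, making the positive sera look truly negative. I would dilute the sera in DNase-free buffer. If digestion is needed, I would inactivate the enzyme before adding the probes and confirm that p24 remains detectable after that treatment. Running p24-spiked negative serum with and without DNase would check the fix before committing all forty samples.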